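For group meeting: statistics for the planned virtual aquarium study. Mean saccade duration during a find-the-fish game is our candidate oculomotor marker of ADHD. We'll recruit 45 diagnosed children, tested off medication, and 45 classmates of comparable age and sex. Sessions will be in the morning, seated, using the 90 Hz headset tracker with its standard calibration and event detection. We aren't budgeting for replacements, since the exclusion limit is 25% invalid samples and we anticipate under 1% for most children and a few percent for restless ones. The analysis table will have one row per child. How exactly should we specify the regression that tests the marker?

At 90 Hz you get a sample every 11 ms, so a typical 40 to 50 ms saccade spans about four samples. That is coarse, but rounding error largely averages out over hundreds of saccades. Medication, time of day, age and sex are handled by design, and 45 per group gives about 80% power for a difference of 0.6 standard deviations, plausibly a few milliseconds.

Hardly anyone should reach 25% invalid samples, so replacements aren't a concern. But is a few percent small relative to what you're measuring? At three saccades per second, saccades occupy only about 135 ms of each second, while 3% loss is 30 ms. If the detector absorbs gaps into saccades, or treats the interval between fixations as a saccade, that could add up to 10 ms to the mean, against under 2 ms for a child losing 0.5%. Even part of that could match the group difference, and the restless children will probably be concentrated in the ADHD group. I don't know how your detector treats gaps, but I consider this a serious risk of a false marker, and your exclusion limit would not catch it.

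Adjusting for data loss helps, though it cannot fully separate artifact from diagnosis when the two travel together. So the first protection belongs before you collapse to one row: use the raw validity flags to compute each child's mean only from saccades that neither contain nor border invalid samples. The second is to carry each child's percentage of invalid samples into the table.

I would then prespecify a linear regression of that cleaned mean duration on ADHD status, age, sex and percentage of invalid samples as a continuous covariate, with equal weight per child and HC3 robust standard errors. The test is the two-sided ADHD coefficient, reported in milliseconds with its 95% confidence interval. A difference that appears only without the cleaning and adjustment should not count as an oculomotor marker.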